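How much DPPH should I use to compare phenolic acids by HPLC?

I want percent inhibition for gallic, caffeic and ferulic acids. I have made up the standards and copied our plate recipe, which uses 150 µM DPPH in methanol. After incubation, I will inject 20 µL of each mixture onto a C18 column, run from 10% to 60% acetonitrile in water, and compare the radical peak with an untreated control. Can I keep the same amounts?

You will probably need over ten times as much. A water-rich gradient converts DPPH to its reduced form, DPPH-H, during the run, and can erase the radical peak even at 1 mM. Partial loss inflates inhibition.

First inject methanolic DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM, using your exact gradient and volume, with no acid in the eluent. Integrate the radical at 517 nm and the earlier DPPH-H peak at 330 nm. Plot the radical/DPPH-H area ratio against concentration and choose a point on the plateau, making sure the detector is not saturated. Try 2.5 mM first, but trust your own plot, since that figure rests on one column.

For 2.5 mM, mix five volumes of 3 mM DPPH with one of 3 mM standard and wait 50 minutes. Dilute strong scavengers for dose–response curves. Inhibition is 100 × (control area − sample area)/control area. For absolute values, convert areas to concentrations first, staying within your calibration. Include flavone as an inactive check, for which mixing should change neither peak.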